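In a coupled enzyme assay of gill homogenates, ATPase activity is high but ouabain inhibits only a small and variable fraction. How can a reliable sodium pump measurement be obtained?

The usual problem is that mitochondrial and other ATPases swamp the pump, leaving you subtracting two large, noisy rates. Sealed membrane vesicles make it worse by hiding pump sites from ATP or ouabain, so start with the preparation.

Freeze a few milligrams of filaments at minus 80 °C in SEI buffer (150 mM sucrose, 10 mM EDTA, 50 mM imidazole, pH 7.3). Homogenise on ice with 0.1% sodium deoxycholate, spin at 5,000 g for 30 seconds, and assay the supernatant within 30 minutes. Try half and double that detergent concentration, since too much inactivates the pump. If background stays high, add about 5 mM sodium azide to all wells to suppress mitochondrial ATPase, checking that the absolute ouabain sensitive rate is preserved.

Next, consider incomplete inhibition or poor activation. Good starting conditions are 45 mM NaCl, 10 mM KCl, 2.5 mM magnesium chloride and 0.5 mM ATP in 50 mM imidazole, pH 7.5, at 25 °C, with and without 0.5 mM ouabain. Potassium opposes ouabain binding and species differ, so test 0.1 to 2 mM, fully dissolved, with ten minutes of preincubation. Use vanadate free ATP.

The coupling system may also be at its ceiling, which hides inhibition. Use about 2 mM phosphoenolpyruvate, 0.2 mM NADH and 4 U/mL each of pyruvate kinase and lactate dehydrogenase, preferably from glycerol stocks because ammonium substitutes for potassium. Added ADP should produce a rapid absorbance drop, and halving the protein should halve the rate.

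One plate of pooled homogenate can separate these causes if you vary protein, detergent, azide and ouabain in turn, with ATP omitted from some wells to reveal unrelated NADH oxidation. Then run samples in triplicate, fit only linear slopes, and report µmol ADP per mg protein per hour, with a reference sample on every plate.

If the difference remains too small, use a microsomal fraction and measure phosphate release, checking that ouabain and potassium omission give similar answers.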